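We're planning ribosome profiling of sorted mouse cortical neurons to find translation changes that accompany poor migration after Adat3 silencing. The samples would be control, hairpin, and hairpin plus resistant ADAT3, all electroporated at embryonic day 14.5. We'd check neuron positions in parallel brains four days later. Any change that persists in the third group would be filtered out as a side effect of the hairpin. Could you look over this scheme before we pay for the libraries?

Both your position counts and the translation changes you are seeking arise when silencing ADAT3 reduces the activity of the ADAT2/ADAT3 tRNA-editing enzyme. Your third group will not restore migration, probably because the neurons have too little ADAT2 available to rebuild enough enzyme. Using it as a filter therefore risks discarding the very changes you want. Resistant ADAT3 with active ADAT2 does restore positioning, and that should be your rescue sample.

Before making libraries, compare your non-targeting control with the hairpin plus empty vector, ADAT3, ADAT2 and both, using neuronal promoters. Adjust the ADAT3 dose in the presence of ADAT2 until upper cortical plate counts match the control, since an underdose rescues only partially. Keep your prenatal collection date. Also express ADAT2 and the pair without the hairpin to identify changes caused by excess protein.

Then profile the control, the knockdown, the two-subunit rescue and the pair without knockdown. Prioritize changes that the pair reverses, and remove the rule that discards whatever ADAT3 alone leaves uncorrected.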